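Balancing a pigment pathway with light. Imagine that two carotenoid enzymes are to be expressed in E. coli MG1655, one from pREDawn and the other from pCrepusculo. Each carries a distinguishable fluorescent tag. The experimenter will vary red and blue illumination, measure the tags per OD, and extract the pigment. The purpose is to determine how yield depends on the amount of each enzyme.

Separate light inputs do not guarantee separate outputs. In strain CmpX13, DsRed expressed from pCrepusculo is lower without red light than with it when pREDawn-YPet shares the cell. Whether other strains and proteins behave likewise is unsettled, so it must be checked here. Otherwise, extra pigment under red light might be credited to the first enzyme when the second had also risen.

The preferred design uses inverter-free pREDusk, which operates independently of pCrepusculo in the reporter system. Red then represses the first enzyme, and maximal expression is about sevenfold lower. Blue should remain moderate, since very strong blue may trigger either red circuit.

To verify the design, combine several red intensities with several blue ones, each spanning zero to the working maximum. Deliver 624 nm and 463 nm together, 20 seconds on and 180 seconds off. Measure both tags per OD, and require each to vary only with its own color.

Retain pREDawn only when the pathway needs its higher output and the pairing passes this grid in triplicate. Otherwise, map the yield with pREDusk.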